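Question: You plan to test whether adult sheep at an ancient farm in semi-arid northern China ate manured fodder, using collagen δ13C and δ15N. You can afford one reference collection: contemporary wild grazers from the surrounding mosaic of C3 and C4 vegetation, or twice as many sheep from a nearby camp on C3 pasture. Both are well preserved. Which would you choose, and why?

Model answer: A reference group may differ from the test group in an extra trait that influences the outcome, and that influence is then misattributed. In fungus-infected Arabidopsis, less stunted families look resistant yet can carry more fungus, probably because development speed affects both measures.

The extra trait here is C4 intake. Against the camp flock, farm sheep eating wild C4 herbs could be higher in both isotopes and wrongly appear to have had manured feed.

I would choose the wild grazers. Regional wild C4 herbs average about 2.3‰ above coexisting C3 herbs, roughly 1–5‰ by species, but results elsewhere are mixed and a local check is needed. The grazers' slope of δ15N against C4 fraction, derived from δ13C, provides it. I would multiply this slope by the difference in C4 fraction between sheep and grazers and subtract the product from their δ15N difference. A clear excess would suggest manuring, with dung-rich pasture and physiology as alternatives.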